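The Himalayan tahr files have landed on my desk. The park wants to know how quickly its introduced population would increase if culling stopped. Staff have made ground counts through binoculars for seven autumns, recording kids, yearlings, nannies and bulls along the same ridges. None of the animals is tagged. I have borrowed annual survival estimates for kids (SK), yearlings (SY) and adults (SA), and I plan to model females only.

My instinct is to apply kids per nanny to the breeding females. But yearlings run with the nannies, and either sex could be mistaken for one. A yearling column only tells me that some were recognized. The rest would dilute my ratio by a different amount each year, and I'd promise the park slower growth than it will get.

First I'll inspect the counts, since I have no direct evidence of errors here. Coverage was similar, so female yearlings should be near half the preceding year's kids times SK. Repeated zeros or low totals would be suspicious. Matching male and female totals wouldn't reassure me, as both could be depleted.

Next I'll calculate each autumn's R as kids divided by the sum of nannies and all yearlings, sexed or not. Moving an animal between those columns now changes nothing.

The crucial part is multiplying R by the same kind of group I divided by. With A adult and Y yearling females in a given autumn, that autumn's female kids are 0.5 × R × (A + 2Y). The extra Y represents young males, which my model otherwise lacks.

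For an autumn-to-autumn step, I'll take R from the later count and write the top row as [2 × 0.5 × R × SK, 0.5 × R × SY, 0.5 × R × SA]. Someone will ask why kids seem to reproduce. They don't, but the survivors will be yearlings in the next denominator.

Then I'll check it on an imaginary herd of 150 nannies, 25 yearlings of each sex and 88 kids. R is 0.44. Adults alone yield 66 kids, and adding female yearlings once yields 77. Adding them twice recovers 88, or 44 females.

Young males might leave these ridges early. If independent observations show that, I'll swap the 2 for one plus the yearling males encountered per yearling female. I should also tell the park that none of this recovers kids hidden in scrub.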